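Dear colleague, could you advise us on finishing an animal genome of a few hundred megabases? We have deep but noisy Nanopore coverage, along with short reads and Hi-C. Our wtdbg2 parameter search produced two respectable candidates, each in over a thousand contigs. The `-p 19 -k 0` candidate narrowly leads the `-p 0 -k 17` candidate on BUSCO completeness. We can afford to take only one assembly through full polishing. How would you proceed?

Test whether the candidates complement each other, and merge them if so. Compressing homopolymers in the seeds can change which genes assemble and where contigs break, so choosing by totals may waste useful sequence.

List the BUSCO genes complete only in the trailing candidate, and check by alignment whether it bridges breaks. If it adds either, run quickmerge with your leader as query, `-ml 10000` and `-l` near the trailing candidate's N50. Evidence is limited, so before polishing, confirm that completeness and contiguity exceed both inputs without excess duplication or length.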